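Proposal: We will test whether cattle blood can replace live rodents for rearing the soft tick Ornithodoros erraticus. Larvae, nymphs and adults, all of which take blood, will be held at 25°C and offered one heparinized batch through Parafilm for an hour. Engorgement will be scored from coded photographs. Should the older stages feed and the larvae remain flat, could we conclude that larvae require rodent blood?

Review: Animals of very different sizes are being asked to cross the same barrier. When food lies behind an obstacle, the smallest may never reach it, and their failure looks exactly like refusal. Here the film stands between the larvae and the blood being judged. The design could therefore understate their acceptance of cattle blood, and commit the laboratory to rodents that it does not need.

In the related O. tholozani, larvae do not readily feed through membranes, probably because they are too small to attach, yet they survive and engorge when immersed in cattle blood overnight. That gives grounds for suspicion in O. erraticus, whose tolerance of immersion would need testing.

Please add a few pilot tubes under the O. tholozani conditions. Put five larvae, 14–32 days after hatching, directly into 100 µL of heparinized bovine blood in each 1.5 mL tube, and leave them overnight at 35°C. Wash them three times with phosphate-buffered saline, dry them on tissue, and house the engorged ones individually in ventilated tubes. Record deaths, engorgement and moulting alongside siblings offered the same blood through film. If immersed larvae engorge and become nymphs, drop the claim that they require rodent blood.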